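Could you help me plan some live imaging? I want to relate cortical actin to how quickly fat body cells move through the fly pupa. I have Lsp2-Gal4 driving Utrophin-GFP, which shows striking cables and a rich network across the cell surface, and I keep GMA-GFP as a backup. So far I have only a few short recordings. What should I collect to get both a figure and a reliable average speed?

Begin by crossing in LifeAct-GFP, which does not significantly affect speed in this system. Those striking cables may be made by Utrophin-GFP itself. It produces unusually stable actin and slows the cells, probably by hindering their contractile waves. Your backup would hide the trouble: GMA-GFP has a history in these cells and lacks those abnormalities, yet it too disturbs speed.

For the average, prepare nuclear mCherry animals with and without LifeAct-GFP, around 20 each, on the same driver. Record three-hour widefield movies starting near 16 hours after puparium formation, keeping region and frame spacing identical. From corrected nuclear tracks of 90 minutes or longer, compute distance along the path over time, then one mean per pupa. Report the labelled-to-control ratio minus one, with its confidence interval, because your insertion could still have some effect.

For the figure, take 20-minute confocal movies at 30-second intervals of cells travelling horizontally. You should see a patchy, changing meshwork and about two rear-peaking waves. Use the line only if it passes both checks.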